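A pharmacologist handed an "uncoupled" receptor mutant expects a flat response. Yet an overexpressed adrenaline receptor of this kind still produces a sizeable calcium signal, probably because cells amplify a small remainder. Impairing something does not guarantee that its effects disappear.

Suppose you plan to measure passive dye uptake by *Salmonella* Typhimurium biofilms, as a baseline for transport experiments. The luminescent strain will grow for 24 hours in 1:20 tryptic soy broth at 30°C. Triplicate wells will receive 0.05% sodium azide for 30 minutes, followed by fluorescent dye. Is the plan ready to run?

This baseline also equates impaired with stopped, so surviving activity would be counted as passive. Azide takes the mutation's place, and any continuing transport is the unexpected signal. You would underestimate how much metabolism matters. Silencing these biofilms requires about 6% (w/v) for 2 hours, so revise the plan.

1. Weigh azide in a fume hood and keep it from acid, as these amounts can kill.
2. Test 0.5–10%, logging luminescence every 15 minutes.
3. Maintain the lowest dose that holds background throughout dye exposure.
4. Confirm on washed, stained wells that biomass is intact, as expected at 6%.
5. Check reversibility with a metabolism-dependent dispersing compound, which should fail under azide and work after its removal.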